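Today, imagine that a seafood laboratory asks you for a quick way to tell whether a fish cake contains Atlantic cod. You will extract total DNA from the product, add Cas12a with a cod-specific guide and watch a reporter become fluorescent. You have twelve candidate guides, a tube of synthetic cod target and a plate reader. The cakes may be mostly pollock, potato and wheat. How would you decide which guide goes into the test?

Notice the pollock, potato and wheat. Much of the DNA that the enzyme meets will be something other than its target. With AsCas12a that has not been preassembled with its guide, synthetic random DNA slows the reaction, and the penalty differs severalfold from guide to guide. So if you simply race your twelve on that clean cod target, you can pick a guide that trails in a real sample.

Which guides resist best? Generally, those with plenty of purines in the seed, the first eight bases of the spacer. Low GC content appears to help too. For genomic DNA from food, that is an untested preference, so let it suggest your shortlist and let the measurement choose.

Extract DNA from a cod-free cake and put it into the wells at the concentration your test will use. Add equal cod target for each guide, in triplicate, with controls lacking target. Subtract those controls and read off the time to half-maximal fluorescence. The guide with the shortest time in fish-cake DNA goes into your test.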